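Seeing widely scattered blink times, you might decide that a mouse has a faulty internal clock. But a sensitive detector records small random eyelid movements along with learned blinks. A poor learner produces proportionally more of the former, so its timing looks worse even if its true blinks are punctual. In general, a score cannot isolate one property while another that affects it also varies.

Try the following exercise.

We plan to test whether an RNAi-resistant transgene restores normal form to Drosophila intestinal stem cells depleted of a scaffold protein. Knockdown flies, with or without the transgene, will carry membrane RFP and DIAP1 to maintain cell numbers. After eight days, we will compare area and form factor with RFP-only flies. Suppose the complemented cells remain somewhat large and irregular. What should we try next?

The solution starts by asking whether the test group and its standard are alike in everything else that moves the score. If they are not, a gap will remain even when the property of interest is identical.

Irregularity is our equivalent of timing scatter, and cell size is our equivalent of learning strength. The analogy cannot supply the direction, which comes from two facts about these cells. DIAP1 can enlarge them by itself, for reasons still unclear, and larger ones are more convoluted whatever their genotype. A fully effective transgene might therefore be rejected.

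Before rebuilding it, raise age-matched flies expressing RFP and DIAP1 only. Their area distribution is what full complementation should restore. Next, plot form factor against area and compare the three DIAP1 groups within a common size window, using guts as replicates. Do not just subtract the DIAP1-only mean, because shape can depend more strongly on size under knockdown. If the transgene works, complemented cells should resemble DIAP1-only cells of the same size.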